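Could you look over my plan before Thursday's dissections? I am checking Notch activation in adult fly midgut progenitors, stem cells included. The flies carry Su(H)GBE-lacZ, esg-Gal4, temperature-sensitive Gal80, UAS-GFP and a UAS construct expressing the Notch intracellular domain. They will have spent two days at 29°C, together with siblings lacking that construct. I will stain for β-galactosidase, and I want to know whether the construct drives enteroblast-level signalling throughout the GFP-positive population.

Go ahead with Su(H)GBE-lacZ. It falls short when you need the faint baseline activity of normal stem cells, which requires E(spl)mβ-lacZ checked against Notch RNAi. You are expressing the Notch intracellular domain and looking for strong activation, which your reporter detects well.

Stain and image both genotypes identically. Set a threshold using the siblings' enteroblasts, then calculate the fraction of GFP-positive cells above it in each gut. If the construct works, most progenitors should be bright, while the siblings should retain a mixture of bright and dark cells.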